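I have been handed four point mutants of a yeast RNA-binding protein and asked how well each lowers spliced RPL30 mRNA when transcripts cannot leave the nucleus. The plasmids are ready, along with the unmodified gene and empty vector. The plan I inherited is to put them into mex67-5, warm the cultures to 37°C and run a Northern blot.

What will my empty-vector lane contain? The nuclear exosome can degrade trapped mRNA, so that lane could be nearly blank, and all four mutants would look alike. I need to preserve something for them to repress.

I will use mex67-5 rrp6Δ, with both single mutants and wild type alongside. After selective growth to early log phase at 25°C, I will take a baseline and shift half to 37°C.

Timing comes from an empty-vector pilot at 15, 30, 60 and 120 minutes. I want the earliest point when old cytoplasmic mRNA has largely gone and enough spliced RNA remains to show a severalfold drop. Prolonged heat can deplete it even without Rrp6.

I will normalise the spliced and unspliced bands separately to SCR1. Repression is 1 − spliced(construct)/spliced(empty vector), matched for strain, temperature and time, and I will compare it with baseline.

Support for this is thin and other labs' results are mixed. I must therefore check that the deletion raises my blocked control, that the unmodified protein lowers it again, and that in situ hybridisation shows nuclear retention.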